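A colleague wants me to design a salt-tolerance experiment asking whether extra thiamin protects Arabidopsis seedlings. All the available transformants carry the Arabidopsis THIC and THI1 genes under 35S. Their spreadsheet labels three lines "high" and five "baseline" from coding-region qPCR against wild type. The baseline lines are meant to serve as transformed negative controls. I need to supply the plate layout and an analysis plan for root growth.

I must measure vitamers and transgene RNA before assigning any controls. A "baseline" line may contain over tenfold more free thiamin than wild type, which could erase a real treatment contrast. The spreadsheet counts native plus transgenic transcripts, and native expression can apparently sink for both riboswitch-controlled THIC and riboswitch-free THI1.

I will sample all eight lines and wild type at a set time, splitting each plate between assays. Construct-specific qPCR must be negative in wild type and calibrated to a weak confirmed overexpressor. LC–MS/MS will resolve thiamin, its monophosphate, and its pyrophosphate. Their molar sum, total B1, should match thiamin in a phosphatase-treated half of each extract.

Only lines lacking transgene RNA and showing wild-type metabolites qualify as transformed negatives. If none do, I will use wild type. Then I will randomize lines across salt and control plates and relate the growth response to free thiamin and total B1 separately.

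Support for the native decline is thin, so I would verify it with native-only untranslated-region primers before offering that explanation.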